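A water-loving polymer coating is meant to keep scar tissue off a hydrogel implant. Very short chains can do that well. Let them grow unchecked, though, and you can get more scarring than on a bare implant, probably because the surface becomes rough.

Now take bacteria that deliver editing plasmids by mating. Standard vectors lack the gene that limits repeat mating, so with excess donors, recipients are engaged again and again and can die. You end up with fewer edited cells.

The mechanisms differ, but each useful process overshoots when nothing restrains it.

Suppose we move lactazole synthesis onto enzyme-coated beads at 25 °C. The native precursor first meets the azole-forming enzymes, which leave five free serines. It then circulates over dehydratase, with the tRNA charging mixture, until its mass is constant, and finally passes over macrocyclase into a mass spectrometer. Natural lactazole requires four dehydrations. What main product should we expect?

Our middle stage also runs without restraint, so it too may pass the useful point. Time on those beads corresponds to chain growth or repeated mating, and the fifth serine is what stands to be lost. If we watched only the native mass, we might blame the beads for inactivating an enzyme.

In solution, the azoles don't shield that serine. All five react, and closure gives mainly Dha4-lactazole, 18 Da light, at m/z 692.20 for the doubly charged ion. Suspect the same on beads, and check whether the middle stage removes 90 Da instead of 72.

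Simply merging the last two stages is unlikely to help. In solution that gives a product 18 Da heavy, probably because closure outruns a needed dehydration. For native product, try all the enzymes together from the start, alongside a soluble control.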